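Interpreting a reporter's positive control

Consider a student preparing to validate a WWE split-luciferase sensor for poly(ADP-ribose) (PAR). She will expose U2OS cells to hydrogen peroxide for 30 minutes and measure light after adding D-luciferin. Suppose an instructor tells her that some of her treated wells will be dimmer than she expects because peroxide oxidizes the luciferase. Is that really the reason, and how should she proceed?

Oxidative interference with the luciferase readout is a possible explanation, but it has not been demonstrated. The dose behavior itself is known. In this assay, luminescence increases over approximately 12.5–50 µM peroxide and is suppressed at greater concentrations. A customary control of several hundred micromolar can therefore make a functional sensor appear weak. Reducing the dose solves the problem regardless of its cause.

The working dose is found by treating cells with vehicle and a twofold series covering 3–400 µM. After 30 minutes, the medium is replaced with medium containing 150 µg/mL D-luciferin, and light is recorded four minutes later. Results are expressed as treated divided by vehicle luminescence.

A matched line, bearing the nonbinding R163A substitution in the WWE of the N-terminal luciferase fragment, is processed alongside to check for PAR-independent changes. An increase confined to the sensor indicates PAR, whereas a comparable decrease in both lines is not scored as PAR loss. The student should validate her sensor on the ascending part of the curve, below its maximum.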